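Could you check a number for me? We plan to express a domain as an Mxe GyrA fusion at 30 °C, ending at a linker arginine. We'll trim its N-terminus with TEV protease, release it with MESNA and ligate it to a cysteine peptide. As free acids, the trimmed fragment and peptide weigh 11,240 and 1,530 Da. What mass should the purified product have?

Uncertain removal of the starting methionine won't matter, since TEV takes that end off.

You do have a bond chosen to break easily, and such bonds can break too soon. At this temperature, Arg, Lys and Gln junctions can lose nearly half the fusion to hydrolysis in the cell. Gly tends to survive and still releases well with 200 mM MESNA, making it a good first choice when yield is the question, though labs differ and you would need to verify it.

You are asking only for a mass, however. Hydrolyzed fragment cannot ligate, so it changes how much product forms without changing what that product is. Keep your construct, add the two masses and subtract 18 for water. Expect 12,752 Da.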